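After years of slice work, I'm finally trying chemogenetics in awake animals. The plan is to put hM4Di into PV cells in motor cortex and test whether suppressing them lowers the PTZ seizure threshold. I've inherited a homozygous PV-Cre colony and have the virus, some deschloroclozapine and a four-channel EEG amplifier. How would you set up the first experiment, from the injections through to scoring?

I would compare hM4Di with mCherry-only mice, all given deschloroclozapine (DCZ), using one timed PTZ infusion each, since repeated PTZ kindles. Plan on 10 to 12 per group, randomized within litter and sex. Your homozygotes will do for piloting, but cross to wild type for the main cohort.

Inject Cre-dependent AAV bilaterally, about 300 nL per side at 2 to 5 × 10^12 vg/mL, roughly 1.5 mm anterior, 1.5 mm lateral and 0.7 mm deep. Place screws over both motor and parietal cortices, with cerebellar reference and ground, then wait three to four weeks. Pilot three mice first, confirming PV specificity and using your slice skills to verify suppression.

On test day, record 30 minutes of baseline video-EEG in habituated mice, give DCZ at 0.1 mg/kg intraperitoneally, and wait 15 minutes, watching for discharges from disinhibition alone. Infuse 5 mg/mL PTZ by tail vein at about 0.3 mL/min, stop at generalized clonus, and euthanize promptly under your protocol. Warm the tail and test at a consistent time of day.

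Score blind, converting times to first twitch, EEG seizure and clonus into mg/kg, with clonus as the primary endpoint. Local suppression may shift EEG onset more than generalization. If tail veins prove unreliable, give 40 to 50 mg/kg intraperitoneally and score latency and severity for 30 minutes, accepting more variability.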